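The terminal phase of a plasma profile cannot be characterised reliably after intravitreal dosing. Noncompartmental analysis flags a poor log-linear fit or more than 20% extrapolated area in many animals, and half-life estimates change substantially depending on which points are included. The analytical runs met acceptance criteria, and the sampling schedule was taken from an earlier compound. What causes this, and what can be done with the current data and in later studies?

The likeliest cause is a borrowed schedule that ends too early or has too few late samples. After intravitreal dosing, release from the eye is usually slower than systemic elimination, so the plasma tail reflects ocular residence (flip-flop kinetics). Passing analytical runs does not show that this phase was covered.

Individual semilog plots with the quantitation limit marked will separate the main possibilities:

- If the last samples are well above the limit and have barely declined, sampling needs to run longer.
- If the tail scatters near the limit or disappears below it, you need a more sensitive assay.
- If a biologic drops abruptly after about ten to fourteen days, test for anti-drug antibodies and report results with and without affected samples.
- If there is a plateau or second rise, check ocular examinations for a depot or precipitate, which would need a slow-release model. Dissolved drug can also plateau if transit from vitreous to blood is slow, delaying the log-linear phase. Other drugs peak early, so check yours by comparing fits with and without a transit compartment, fixing independently measured vitreal and systemic rates.

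With the current data, apply one documented rule, such as at least three points after Cmax and any plateau, adjusted R squared of at least 0.8, and ideally a span of two half-lives. Report Cmax, Tmax, AUClast and a partial AUC over a common interval. Flag unreliable half-lives and omit them from summaries, along with the associated AUCinf, clearance and volume. State how many animals qualified, since they may be biased towards shorter half-lives.

A population model treating results below the limit as censored may recover a typical slope, especially with vitreous or intravenous data, but cannot establish an unsampled phase. For toxicology exposure margins, Cmax and partial AUC often suffice without a repeat study.

Next time, simulate both direct transfer and slow transit. Cover possible peaks from the first hour to three vitreal half-lives, and continue to about six, with at least four terminal points. For an antibody in rabbits or monkeys, start with predose, 1 and 6 hours and days 1, 2, 4, 7, 10, 14, 21 and 28. Small-molecule solutions usually need dense sampling over one to three days. Pilot the schedule in a few animals, and bank extra late samples.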